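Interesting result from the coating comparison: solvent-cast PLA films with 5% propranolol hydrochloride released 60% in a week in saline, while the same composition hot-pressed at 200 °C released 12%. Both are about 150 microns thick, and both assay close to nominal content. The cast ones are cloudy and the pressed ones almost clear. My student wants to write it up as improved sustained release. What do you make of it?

I'd believe the difference, but "improved" is premature. Propranolol hydrochloride melts around 164 °C, so pressing probably left it amorphous in dense, glassy PLA, which releases very little. The cloudy films probably contain drug crystals or pores that let water in. That 12% could just be a surface burst.

Check whether release is still climbing after day one, continue for four to six weeks, and assay the remnants by HPLC. Polarised microscopy and DSC, ideally with XRD and drug-free controls, would test the explanation, since PLA crystallinity also causes haze. Check the cast films for residual solvent too. A less likely cause is that heat made the salt less soluble, which a content assay could miss, so compare the saline solubility of unheated drug and drug given the same time at 200 °C.

If release continues at a useful daily dose, your student has a case. If it plateaus, report a processing effect and try 5 to 10% PEG to open up the matrix.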